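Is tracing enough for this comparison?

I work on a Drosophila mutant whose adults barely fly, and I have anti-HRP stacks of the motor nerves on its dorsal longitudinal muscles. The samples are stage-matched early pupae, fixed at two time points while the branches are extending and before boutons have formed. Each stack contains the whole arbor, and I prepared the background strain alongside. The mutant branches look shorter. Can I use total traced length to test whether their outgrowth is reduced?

Best answer: Yes, length is the right measurement for that question.

You would need more if you were using arbor size to judge synapse maintenance in aging adults. There, HRP-positive branches can persist or extend as their synapses break down, so you would score the percentage of boutons still carrying Synapsin and dPak. But your pupae have yet to form boutons. There are no mature terminals whose decay could be concealed, and the extent of neuronal membrane, which HRP shows directly, is exactly what you want to know.

Code the file names, trace in three dimensions from a consistent landmark, and add up the branches for each arbor. Treat the pupa as your replicate. Run a two-way analysis of variance with genotype and time point, and report the mean lengths with confidence intervals. The interaction tells you whether the mutant adds less length over that interval than its background does.

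If it does, describe the result as reduced outgrowth at those stages. The stacks you already have are sufficient for that claim.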